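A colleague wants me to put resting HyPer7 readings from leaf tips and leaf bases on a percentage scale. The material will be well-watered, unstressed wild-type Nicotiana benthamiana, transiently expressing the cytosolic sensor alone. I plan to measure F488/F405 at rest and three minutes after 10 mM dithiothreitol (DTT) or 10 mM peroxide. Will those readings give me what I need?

My one question is whether DTT will give a sensible floor. It raises the ratio in NahG cytosol and plasmodesmata, and at plasmodesmata carrying targeted ascorbate peroxidase, which makes the minimum falsely high there. But my plants are unstressed wild type with no added enzyme, and in that tissue DTT lowers the ratio. The ordinary calibration applies. I will take Rmin from DTT and Rmax from peroxide, calculate 100 × (R − Rmin)/(Rmax − Rmin), and compare tips with bases on that operational index.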